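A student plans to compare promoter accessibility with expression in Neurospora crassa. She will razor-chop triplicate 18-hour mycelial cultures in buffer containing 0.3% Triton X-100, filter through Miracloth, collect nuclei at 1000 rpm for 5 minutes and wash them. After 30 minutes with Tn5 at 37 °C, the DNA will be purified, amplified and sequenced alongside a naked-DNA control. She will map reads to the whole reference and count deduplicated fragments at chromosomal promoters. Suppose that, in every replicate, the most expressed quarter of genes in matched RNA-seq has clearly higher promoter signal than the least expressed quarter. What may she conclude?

The comparison depends on Tn5 meeting reasonably intact chromatin and on promoter counts reflecting access to that chromatin.

The first concern is nuclear recovery. Neurospora nuclei are small, and 1000 rpm is only roughly 100 to 200 g in many benchtop rotors, so many may stay in the supernatant. That would reduce library complexity and could favour nuclei attached to debris. However, both groups of genes are present in every recovered nucleus. Poor recovery would mainly add noise, and it offers no good route to the same expression-related difference in every replicate. A faster spin is worthwhile if yields are low.

Mitochondrial DNA could also take a substantial share of the reads, because it lacks nucleosomes. Mapping to the whole reference, including the mitochondrial sequence, and counting only chromosomal promoters makes this a cost in depth that falls equally on both groups.

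Sequence bias is the more relevant alternative. Tn5 insertion, PCR and mapping all depend on sequence, and highly expressed promoters may differ in composition from silent ones. To explain the result, this bias would have to produce a similarly large difference between the same promoter windows in naked DNA. A modest difference is possible, but nucleosome depletion at active promoters is likely to be the much larger effect, and her control measures the bias directly.

Provided the contrast remains relative to that control, as expected, she may conclude that highly expressed genes have, on average, more accessible promoters than weakly expressed genes in 18-hour mycelium under these conditions. This is an association across genes, averaged over the recovered nuclei. It does not establish that opening causes transcription, or that accessibility predicts the expression of every individual gene.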